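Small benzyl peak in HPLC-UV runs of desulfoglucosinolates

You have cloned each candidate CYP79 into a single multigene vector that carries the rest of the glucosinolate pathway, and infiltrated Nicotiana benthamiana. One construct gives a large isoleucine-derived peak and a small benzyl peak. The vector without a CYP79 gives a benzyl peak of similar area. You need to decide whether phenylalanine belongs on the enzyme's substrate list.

The leaf's own benzyl signal can disappear when an active CYP79 is expressed. Your peak could therefore be entirely the candidate's, and blank subtraction would erase it.

Infiltrate the same vector, at the same dose, carrying a comparably active CYP79 that does not use phenylalanine. List uncorrected amounts for all three constructs, with detection limits, as results for this pathway only. If the new construct loses the peak, suspect weak phenylalanine use by your candidate and check for oxime formation in microsomes. Otherwise, leave phenylalanine unresolved. Do not subtract the new control either, because enzymes may suppress background unequally.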